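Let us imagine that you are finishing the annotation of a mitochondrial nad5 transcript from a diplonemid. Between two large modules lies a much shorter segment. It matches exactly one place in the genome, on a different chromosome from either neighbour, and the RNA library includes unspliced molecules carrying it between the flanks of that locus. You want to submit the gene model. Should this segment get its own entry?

Now, a small piece between two large ones deserves a moment's thought. Diplonemid mitochondria can edit A to I and C to U in dense patches, often close to junctions, and an ordinary aligner scores every edit as a mismatch. So when a short segment seems to have no home in the genome, it may be the altered end of the module next door. That is when you would read on into both neighbours' genomic flanks, permitting those two changes and added uridines, and ask whether either fit is better than chance.

But look at what we have. Our segment has a home, and only one. Could so short a match be luck? If the match were all we had, it could. Those unspliced molecules, however, are the segment's own precursor, complete with the flanks of its own locus. A unique match and a precursor together tell us where the piece comes from, and folding it into a neighbour would erase a real module.

So give it its own entry, record its coordinates, and number the downstream modules accordingly.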